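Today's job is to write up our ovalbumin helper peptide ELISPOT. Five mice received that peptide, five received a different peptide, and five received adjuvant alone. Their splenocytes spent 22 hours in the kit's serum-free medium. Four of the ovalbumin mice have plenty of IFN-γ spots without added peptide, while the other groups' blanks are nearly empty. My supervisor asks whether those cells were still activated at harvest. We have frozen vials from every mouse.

I cannot tell yet. This immunogen could have primed cells that respond to the kit medium itself, which would leave the other groups clean. I will thaw everyone's cells and plate them, with and without peptide, in both kit medium and base RPMI lacking serum or other added protein. RPMI supports a 24-hour recall, and repeating the kit medium controls for freezing. If background returns only in kit medium while recall survives in RPMI, I will call it medium-dependent and switch all groups. The precedent is slim, so meanwhile I will report only counts.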